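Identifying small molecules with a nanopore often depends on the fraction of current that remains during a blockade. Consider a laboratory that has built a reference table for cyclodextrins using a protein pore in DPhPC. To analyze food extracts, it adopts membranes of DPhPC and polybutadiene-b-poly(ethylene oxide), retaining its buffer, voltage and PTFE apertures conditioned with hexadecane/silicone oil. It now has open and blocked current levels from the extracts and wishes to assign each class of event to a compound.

Such assignments require a negligible or known leak. A parallel current L changes the true residual fraction, I(blocked)/I(open), into [I(blocked) + L]/[I(open) + L]. Blockades then appear shallower and may match the wrong compound.

An unchanged protocol does not ensure an unchanged L. Although DPhPC seals with either conditioning oil, the hybrid is reported to leak with hexadecane/silicone oil and to seal with hexadecane alone. The oil must consequently be chosen for the membrane.

The recordings should be repeated with a silicone-free chamber and film. The aperture receives a drop of 4% v/v hexadecane in pentane, followed by two minutes of drying. After the membrane has equilibrated for five to ten minutes, its capacitance is checked and its pore-free conductance is calculated as [I(V) − I(0)]/V. Values below roughly 0.1 nS are generally acceptable. Any remaining baseline is subtracted, and pore conductance and standards are remeasured before events are assigned.

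Support for the incompatibility is qualitative and limited to one short copolymer in 150 mM NaCl. For other formulations, compare replicate lipid and hybrid membranes under both pretreatments.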